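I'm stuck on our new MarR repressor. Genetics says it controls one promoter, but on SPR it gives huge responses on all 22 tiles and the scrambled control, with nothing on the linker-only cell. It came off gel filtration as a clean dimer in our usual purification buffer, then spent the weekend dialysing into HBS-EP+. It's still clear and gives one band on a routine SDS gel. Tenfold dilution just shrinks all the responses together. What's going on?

My best bet is that it oxidised over the weekend. HBS-EP+ has no reductant, and even one cysteine per monomer can link neighbouring dimers. SPR measures mass, so these oligomers could inflate every response and hide the operator. They can stay clear, while a reducing SDS gel still shows one band.

Check the sequence for cysteines (having none rules this out), and your purification buffer for anything dialysis removed. Then run the dialysed sample with and without reductant, alongside pre-dialysis material if you have it. Add 20 mM N-ethylmaleimide to the nonreducing samples before SDS to prevent new disulfides forming. I'd consider the causes in this order:

1. Oxidation should give extra, higher bands that disappear on reduction. Treat with 5 to 10 mM DTT for an hour at room temperature, then repeat gel filtration in running buffer containing 1 mM fresh DTT or 0.5 mM neutralised TCEP. Keep only the dimer peak, and use that buffer for all dilutions and SPR runs, changing nothing else at first.
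2. Noncovalent aggregation, after losing salt or glycerol, would give earlier elution on gel filtration without extra gel bands. Use a fresh aliquot, exchange it on a desalting column just before the run, and try including 5% glycerol in both sample and running buffer.
3. Ordinary nonspecific binding is likeliest if it is still a clean dimer and reduction changes nothing. Only then titrate from 1 to 100 nM, and try 250 to 300 mM NaCl or 50 µg/mL poly(dI-dC) in the sample.
4. EDTA may have stripped a required metal, particularly if its relatives resemble the zinc-dependent AdcR. In that case, use HBS-P+ with a few micromolar zinc.

Retest a few tiles and the scrambled control before repeating all 22. Screen the reduced protein at 10, 100 and 1,000 nM, since specific binding can be weak. One dimer per duplex should give roughly the captured DNA response multiplied by the dimer-to-duplex mass ratio and by 0.78, so several times that means it is still piling on. If the background clears but no tile stands out, try a gel shift with the whole promoter, as the operator may straddle a tile boundary. Some MarR proteins release DNA when oxidised, so compare both states once you have the site.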